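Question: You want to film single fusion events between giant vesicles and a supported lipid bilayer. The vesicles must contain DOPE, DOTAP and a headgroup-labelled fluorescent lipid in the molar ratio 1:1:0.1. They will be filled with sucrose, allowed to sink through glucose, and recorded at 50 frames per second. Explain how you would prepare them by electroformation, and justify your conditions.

Model answer: The recipe contains a probe at a concentration high enough to make it a structural component. Whenever that is so, the behaviour of the unlabelled material is an unreliable guide. A film may remain fluid and yet lose the separate layers that swelling is thought to require.

Equimolar DOPE/DOTAP alone is lamellar from 4 to 60 °C. With about 5 mol% aromatic dye it is still lamellar at 4 °C, but can develop links between bilayers by 20 °C and has many at 37 °C. These links probably explain why uncooled films give essentially no usable vesicles, even with plasma cleaning and a stronger field. Nothing would land on the supported bilayer, and its fusion behaviour would go untested.

The temperature must therefore suit the lamellar state of the full mixture. Dry the film on nitrogen-plasma-cleaned ITO, add 150 mM sucrose, and swell at 3 ± 1 °C for three hours. This is an empirical working value. Find the amplitude by working upward from the DOPC setting in cold runs. Confirm that vesicles settle within 30 minutes in matched glucose, and then warm the observation chamber to 37 °C for filming, since this mixture fuses much less readily at room temperature.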